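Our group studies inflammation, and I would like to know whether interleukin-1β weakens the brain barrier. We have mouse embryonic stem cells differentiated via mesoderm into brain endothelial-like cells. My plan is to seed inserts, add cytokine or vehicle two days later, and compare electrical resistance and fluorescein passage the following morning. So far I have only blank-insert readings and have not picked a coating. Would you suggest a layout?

Move the cytokine addition to about day 7. These mouse monolayers are still forming their barrier on days 2–3, unlike many human stem-cell cultures. Treating then would confuse damage to a barrier with delayed maturation, and leaky controls could hide either effect.

Use a coating of 80 µg/mL collagen IV with 20 µg/mL fibronectin, which seals about twice as well as laminin-511. Seed at 1 × 10⁶ cells/cm² and supply fresh medium containing 10 µM retinoic acid each day.

Follow (resistance − blank) × area until it stops rising, probably near 350–400 Ω·cm². Then distribute inserts with similar readings between cytokine and vehicle, fitting both exposure and readout inside the plateau, around days 5–10. Express each final resistance as a fraction of that insert's starting value, and compare the groups. Vehicle wells should stay steady, with filter-corrected fluorescein permeability near 2 × 10⁻⁵ cm/min.

This window is known from just one line, so map it in untreated wells first. Because the cells are partly epithelial, confirm any cytokine effect in vivo.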